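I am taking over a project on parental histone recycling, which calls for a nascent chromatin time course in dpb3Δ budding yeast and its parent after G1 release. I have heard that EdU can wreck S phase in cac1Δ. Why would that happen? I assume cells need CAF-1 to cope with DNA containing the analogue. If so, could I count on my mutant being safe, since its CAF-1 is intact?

I am treating a guess as a mechanism. What is known, qualitatively, is that EdU labelling suitable for wild type may activate the checkpoint and severely disrupt S phase in cac1Δ, which otherwise replicates about on time. Poor tolerance of substituted DNA is one possible reason. Another is that long labelling stresses all strains built for rapid uptake, and cac1Δ just tips over a threshold. Intact CAF-1 would be no guarantee in that case. The problem is not established in dpb3Δ, so I need to test it before I mistake label stress for a recycling phenotype.

First I will release parent and mutant, each with and without my intended dose. I will follow DNA content by flow cytometry and try to get a Rad53 phosphorylation blot too. If the mutant is equally late without EdU, I will investigate the strain or my synchronization. If EdU affects either strain, I will reduce exposure and repeat.

My fallback is isotopes for both. I would grow them at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, then arrest with alpha factor for 90 minutes in that medium and another 60 in light medium. After release into light medium at 23°C, I would fix timed samples in formaldehyde, digest with MNase and purify the DNA. The gradients take 1.4 g of CsCl per gram of buffer and run at 65,000 rpm for 50 hours, 50,000 rpm for 18 hours and 28,000 rpm for 3.5 hours.

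From each digest I would compare the replicated heavy-light fraction with the unreplicated heavy-heavy one, checking spacing against dinucleosome lengths. I should expect only about a third of EdU's enrichment, and I would not see the newest chromatin.

The four pilot cultures come first. If I find an exposure that leaves both strains replicating as they do unlabelled, I will use it. If I cannot, I will order heavy medium for both.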